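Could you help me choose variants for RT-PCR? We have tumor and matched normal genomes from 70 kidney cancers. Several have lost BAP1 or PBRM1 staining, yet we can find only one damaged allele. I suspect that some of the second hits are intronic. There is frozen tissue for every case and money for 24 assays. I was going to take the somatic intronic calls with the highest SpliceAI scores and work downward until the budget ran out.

Keep that list, but build a second one that ignores SpliceAI. A mutation that destroys a branchpoint can score modestly or even zero, so working down to a lower cutoff will not reach them all.

1. Filter on call quality and population frequency, using somatic status in place of inheritance.

2. Run BPHunter on everything left, or intersect with branchpoints mapped 3–100 nucleotides upstream of acceptors. Use both experimental and predicted maps, since many relevant sites are only predicted.

3. Retain substitutions and deletions touching the branchpoint or the two bases upstream on the transcribed strand, checking each deletion from end to end. Require a BPHunter score of at least 3 out of 10.

4. Put whole-motif deletions and changes at the branchpoint or −2 first. Favor an intron's only branchpoint, then the two nearest the acceptor where there are at most three. Prefer full or relaxed consensus matches, several supporting sources and little population variation. Demote pyrimidine swaps at −2 slightly, and count conservation only as a bonus.

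5. Separately flag mutations creating an acceptor dinucleotide between the branchpoint and the natural acceptor, however weak the new site looks. The overlap search misses these.

6. Set aside some of your 24 assays for each class, guided by how well the gene fits the staining. Do not sort the combined list by SpliceAI, which would bury these candidates again.

7. Confirm that published variants of both classes survive your pipeline. Then design primers to detect exon skipping and retention of part or all of the intron.

Expect many negatives, and remember that missplicing alone does not prove a driver. These rules come from inherited disease, so their yield in tumors is uncertain. They handle insertions poorly and miss distal or newly created branchpoints. Your original list is still needed for pseudoexons and other splice defects.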